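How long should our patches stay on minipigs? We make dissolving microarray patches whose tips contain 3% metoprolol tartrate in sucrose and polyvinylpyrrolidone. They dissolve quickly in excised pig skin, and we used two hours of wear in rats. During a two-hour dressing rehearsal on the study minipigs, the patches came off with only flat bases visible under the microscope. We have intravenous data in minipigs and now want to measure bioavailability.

Most people would start by keeping the two hours used in rats, and here that is the right choice.

Carrying over a wear time becomes risky when the tips are made mostly of poorly soluble drug. Such tips can soften within hours in buffer-soaked skin yet need days in a living minipig, probably because less water reaches them. If the patch comes off early, the tips come with it and almost no depot remains. That calls for comparing wear periods of a day, two days and longer.

Your tips hold a little soluble salt in a soluble matrix, and your rehearsal shows that they are gone after two hours on the animals you will be dosing. You have no need for extra wear-time arms.

Use the same dressing, remove the patches at two hours, and sample plasma from application through the elimination phase. Calculate the area under each plasma curve (AUC), then report F = (patch AUC / loaded dose) / (intravenous AUC / intravenous dose). Assay the used patches and skin wipes for your routine mass balance.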